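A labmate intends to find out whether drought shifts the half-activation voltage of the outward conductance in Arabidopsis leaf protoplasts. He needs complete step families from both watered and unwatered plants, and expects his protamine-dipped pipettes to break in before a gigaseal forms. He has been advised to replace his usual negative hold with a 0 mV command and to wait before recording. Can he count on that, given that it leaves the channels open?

Yes, as a working routine, though it will not save every cell. The evidence is informal: at 0 mV the current usually declines and stabilizes despite the open channels, while negative holding often brings escalating inward current and cell loss. He should set 0 mV before contact, allow about ten minutes, and spend 20–30 seconds there between sweeps, without ordinary leak subtraction. He should treat both groups alike, exclude cells whose background keeps growing or masks the gated current, and compare half-activation voltages among the rest.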